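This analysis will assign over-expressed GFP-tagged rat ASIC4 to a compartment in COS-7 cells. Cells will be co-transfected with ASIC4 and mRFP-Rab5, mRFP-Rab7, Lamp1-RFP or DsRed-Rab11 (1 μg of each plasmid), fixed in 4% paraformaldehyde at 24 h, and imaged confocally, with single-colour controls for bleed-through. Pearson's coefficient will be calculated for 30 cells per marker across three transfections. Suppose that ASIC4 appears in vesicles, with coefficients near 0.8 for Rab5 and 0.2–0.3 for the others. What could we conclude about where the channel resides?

I'll follow the channel from its synthesis in the endoplasmic reticulum. Some may stay there, some passes through the Golgi, and some reaches endosomes, directly or by way of the surface. From early endosomes it could recycle through Rab11 compartments or continue to Rab7 endosomes and lysosomes. A large reticular or surface pool would pull down the Rab5 correlation, so 0.8 suggests that these pools do not dominate the image.

Could the marker create the destination? Extra Rab5 promotes early endosome fusion and can enlarge these organelles and slow cargo exit, although wild-type Rab5 does so much less than a constitutively active mutant. To change the assignment, it would have to move most ASIC4 out of some other compartment. But the other three sets of cells have no added Rab5, and ASIC4 is vesicular there too, while overlapping poorly with late endosomes, lysosomes and recycling endosomes. Those are the obvious places from which Rab5 could have withheld it. Some inflation of the coefficient is plausible, but wholesale redirection is unlikely.

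Next I ask which molecules escape being counted. GFP dims in acidic compartments, but fixation collapses pH gradients, and a cytoplasmic tag would be shielded while on the outer membrane anyway. Channel already digested in lysosomes is invisible, so I am measuring where tagged protein accumulates at 24 hours, rather than its eventual fate. At imaging, the single-colour controls cover bleed-through, and coefficients of 0.2–0.3 fit incidental overlap or minor pools.

I would conclude that over-expressed GFP-tagged ASIC4 resides mainly in Rab5-positive early endosomes in COS-7 cells, with little in the other compartments tested. The 0.8 is a correlation and does not mean that 80% of the channel is there. Staining endogenous EEA1 would be useful confirmation, while the location of native ASIC4 in neurons remains a separate question.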